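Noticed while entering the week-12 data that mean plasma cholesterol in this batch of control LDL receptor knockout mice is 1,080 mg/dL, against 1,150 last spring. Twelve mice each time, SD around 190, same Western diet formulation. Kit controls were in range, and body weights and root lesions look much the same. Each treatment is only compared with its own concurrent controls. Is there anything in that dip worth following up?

No, that dip is well within ordinary sampling variation. With 12 mice per batch and an SD of 190, the standard error of the difference is about 78 mg/dL, so your 70 mg/dL gap is less than one standard error (p about 0.4). Both means are typical for LDL receptor knockouts on Western diet.

Your kit controls, weights and lesions all agree, and using concurrent controls protects the treatment comparisons from small batch shifts anyway. There's no need to rerun anything, so carry on entering the data and analyze as planned.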